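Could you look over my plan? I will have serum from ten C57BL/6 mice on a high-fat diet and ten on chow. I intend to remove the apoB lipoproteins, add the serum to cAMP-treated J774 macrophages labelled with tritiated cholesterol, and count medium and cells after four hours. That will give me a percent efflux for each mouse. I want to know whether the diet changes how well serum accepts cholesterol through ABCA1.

Most people would compare the two diets on cAMP-treated cells and call the result ABCA1 efflux. With this serum, however, most of that efflux happens without cAMP. Treatment adds two percentage points or less, about a fifth of the total at most, so your diets could give similar totals while differing in the part you care about. Run every mouse's serum on both treated and untreated cells.

1. Precipitate apoB lipoproteins with 0.4 volumes of 20% PEG 8000 in 200 mM glycine, pH 7.4, and keep the supernatant.

2. Incubate labelled cells for 16-18 hours, half with 0.3 mM cpt-cAMP and half without.

3. Apply each supernatant at 2.8%, equivalent to 2% serum, to three wells of each kind for four hours. On the same plate, give both kinds of cells serum-free blanks and lipid-free apoA-I.

4. Calculate percent efflux as 100 × medium counts / (medium + cell counts), and subtract the blank for that condition.

5. Look at apoA-I, whose efflux should rise severalfold with cAMP. If it barely moves, fix the cells or the induction first. If it rises properly, a serum that gains almost nothing is no sign of failed induction.

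6. Subtract untreated from treated efflux for each mouse, keeping any negative values. Estimate the standard error as sqrt(s1²/n1 + s2²/n2), where s and n are each condition's standard deviation and well count, and add a matching term under the root for each blank.

Because you are subtracting two similar numbers, well noise matters. Use the scatter on a pilot plate to choose enough wells and mice to resolve a fraction of a point. Then compare the diets with mice as the replicates, and report the cAMP increment in percentage points as your ABCA1 proxy, next to the treated and untreated totals.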